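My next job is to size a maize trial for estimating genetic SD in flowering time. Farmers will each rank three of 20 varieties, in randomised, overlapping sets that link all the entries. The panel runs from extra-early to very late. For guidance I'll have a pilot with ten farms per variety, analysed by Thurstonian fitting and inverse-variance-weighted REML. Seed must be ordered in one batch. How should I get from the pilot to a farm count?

It doesn't bother me that nobody sees all 20 varieties, since the overlapping sets connect them. I'm less easy about using a small sample's estimate of spread to judge whether a sample is big enough, when its outlying values are also its least precise. Downweighting those values shrinks the spread. If a smaller spread then calls for fewer observations, the shortage of data conceals itself.

In the pilot, the earliest and latest maize may meet hardly any upsets. Their variances will be vast and their influence slight. A true genetic SD well over twice residual SD might be reported as under twice, and I'd order too little seed and repeat the underestimate in the main trial.

The working rule is about 30 farms per variety below a ratio of two, and possibly more than 100 above it, but that means the true ratio. So I'll first plot the pilot's quasi-variances against its means and list any varieties always first or last, without dropping them. Next I'll simulate the pilot at its estimated ratio and at several higher ones, ranking the values and rerunning both stages, to learn which truths could have produced it. Then I'll simulate candidate main trials at the highest plausible ratio, recording bias and failed fits. If ratios above two remain credible, I'll order seed for more than 100 farms per variety unless those simulations show that fewer will do.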